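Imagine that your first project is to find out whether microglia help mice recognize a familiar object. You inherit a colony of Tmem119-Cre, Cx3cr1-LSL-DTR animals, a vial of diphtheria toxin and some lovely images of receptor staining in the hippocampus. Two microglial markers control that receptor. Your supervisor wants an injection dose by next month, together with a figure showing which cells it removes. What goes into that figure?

You might push the dose up until the brain responds and show an untouched spleen beside it. But why spleen? Let the genes choose your organs. Look up both across the whole body, and you will find that adult lung interstitial macrophages express them strongly. Inject systemically, and those cells go at something like a tenth of the dose that reduces microglia. Perhaps the blood-brain barrier explains that, or perhaps microglia are less sensitive.

So give 0, 50, about 150 and 500 nanograms per mouse, and inject littermates without the receptor too. Collect brain, lung and your other candidates on days 1, 3 and 7, and on testing day. Never skip day 1, because a week after a low dose the lung has refilled. Plot absolute numbers, and separate out alveolar macrophages so they cannot hide the loss.

If no dose is selective, also test memory in low-dose mice with verified lung depletion and intact microglia. A deficit there argues against blaming microglia alone. And remember that tenfold is an estimate from one cross, so titrate your own vial.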